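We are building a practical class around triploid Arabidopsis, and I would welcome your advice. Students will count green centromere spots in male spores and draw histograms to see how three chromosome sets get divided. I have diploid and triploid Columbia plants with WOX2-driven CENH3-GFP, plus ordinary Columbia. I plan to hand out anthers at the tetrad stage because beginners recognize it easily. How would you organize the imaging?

A green dot appears in Arabidopsis meiocytes, tetrad spores and newly freed microspores even when the plant has no transgene. It is autofluorescence, and it does not fade until the mid-uninucleate stage. Because your reporter becomes visible only after that, students given tetrads would probably record one "centromere" per spore in every genotype.

Give them late uninucleate microspores instead. These have reporter signal and a single nucleus open enough for counting. In older material, dots double during mitosis, and the resulting nuclei are either diffusely labeled or too compact.

Reports from other labs are mixed, so test this before the class. Work along an inflorescence from the diploid reporter and one from ordinary Columbia under the same imaging conditions. Choose the bud stage at which only the reporter shows dots.

Have students pick big, vacuolate spores with one nucleus and no doublets, and count through complete z-stacks. Pool their work into three replicates of at least 100 spores per genotype. Expect peaks at five for diploids and seven to eight for triploids. Roughly one diploid-derived spore in seven will read low, probably because dots overlap.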